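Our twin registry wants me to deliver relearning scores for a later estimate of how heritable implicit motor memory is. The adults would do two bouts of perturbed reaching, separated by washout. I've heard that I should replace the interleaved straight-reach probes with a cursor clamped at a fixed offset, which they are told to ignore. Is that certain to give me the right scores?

Not entirely. A clamp will measure recalibration, but it leaves residual adaptation in place and could miss other implicit savings. I still prefer it, because in adult reaching, probes can rise faster on relearning while aftereffects shrink, although that speed-up rests on marginal findings examined retrospectively.

Washout feedback also dampens later adaptation, clamp or no clamp. I'll therefore run two clamped bouts, wash out to baseline between them, and finish each with no-feedback aftereffect trials. I'll deliver recalibration scores alongside first-exposure controls given matched true-cursor practice.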